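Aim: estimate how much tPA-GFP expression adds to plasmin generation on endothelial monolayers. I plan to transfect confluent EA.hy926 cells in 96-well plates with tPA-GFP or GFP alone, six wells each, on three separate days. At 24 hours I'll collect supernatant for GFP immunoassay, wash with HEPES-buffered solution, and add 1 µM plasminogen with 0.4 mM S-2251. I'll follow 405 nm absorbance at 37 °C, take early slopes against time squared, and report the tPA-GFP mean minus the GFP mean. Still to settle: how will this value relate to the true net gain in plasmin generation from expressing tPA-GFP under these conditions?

The subtraction relies on the GFP wells representing what the monolayer would do without added tPA. EA.hy926 cells make their own plasminogen activators, so there will be some background, but both arms share the cell line, transfection procedure and plasminogen. To mislead you, the constructs would have to alter endogenous activity or cell coverage differently, by an amount comparable to the tPA-GFP signal. That is unlikely with matched DNA doses and intact monolayers.

PAI-1 is less obviously cancelled, because these cells make plenty of it and it inhibits tPA stoichiometrically. Some tPA-GFP will be neutralised, and by consuming inhibitor it may also spare endogenous activator. This could matter greatly for activity per tPA-GFP molecule, but both effects belong in the net gain you want. For the same reason, the supernatant GFP value should not be used to normalise the rates, since it includes inactive complexes and measures material removed before the assay.

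The readout should also behave alike in both arms. A steady activation rate makes plasmin rise linearly and absorbance rise with time squared. Direct cleavage of S-2251 by tPA is slight by comparison, and contaminating plasmin adds a shared term that is linear in time. Competition from S-2251 or substrate depletion should not distort the comparison appreciably with identical reagents and early readings, provided the plots are straight over the fitted window.

Your difference should therefore be a sound estimate of the net gain in plasmin generation by washed monolayers under these conditions, with endogenous background properly removed. Calculate it within each day and report it as ΔA405/min². For an absolute activation rate, divide twice that difference by the absorbance change per minute per unit plasmin concentration, measured with 0.4 mM S-2251 in the same volume and buffer.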